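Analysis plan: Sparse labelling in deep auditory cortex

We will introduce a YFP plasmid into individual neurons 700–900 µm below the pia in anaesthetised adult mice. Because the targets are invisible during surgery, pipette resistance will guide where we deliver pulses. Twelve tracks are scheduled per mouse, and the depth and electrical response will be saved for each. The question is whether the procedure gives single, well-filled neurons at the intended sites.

The pipette fill is fixed in advance because it can decide whether anything is labelled. We will use potassium gluconate (125 mM), NaCl (10 mM), HEPES (20 mM), Mg-ATP (3 mM) and Na-GTP (0.4 mM), adjusted to pH 7.3 and 290 mOsm, and filtered after adding dye and 100 ng/µl plasmid. Artificial cerebrospinal fluid is the intuitive choice outside a cell, but it can abolish labelling while detection looks healthy.

The operator will stop once resistance has built to 8–10% over baseline, then let off the pressure. Cells that stay quiet for 1–2 minutes must fire to a 2–5 ms injection of 10–200 nA or be skipped. Accepted cells will get 0.5 ms pulses of −12 V at 50 Hz for one second, at sites separated by 200 µm or more.

Success will be scored only from day-six histology, with roughly two neurons per mouse anticipated. As the case for this fill has a narrow base, the first three brains form a checkpoint. Absent labelling will trigger solution and plasmid checks, while labelled neighbours will trigger a lower voltage.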